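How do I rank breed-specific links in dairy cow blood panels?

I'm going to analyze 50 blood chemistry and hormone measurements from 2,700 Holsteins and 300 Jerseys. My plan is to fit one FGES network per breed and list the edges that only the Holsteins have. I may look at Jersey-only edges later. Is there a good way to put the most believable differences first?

Replace the single fits with resampling. One graph per breed almost always loses to the better resampling scheme on measures such as AUROC, which admittedly reward graded scores.

For Holstein-only edges, make a few hundred bootstrap samples of 2,700 Holsteins and of 300 Jerseys. Fit each, then compute the proportion of Holstein graphs with the edge minus the proportion of Jersey graphs with it.

Some top edges may be weak ones that both breeds share and 300 cows can't reveal. Dropping to 300 Holsteins sounds like the cure, but its AUROC is the same or worse, probably because you sacrifice more real signal than you remove bias.

For Jersey-only edges, matching does equal or better on AUROC. Use repeated draws of 300 Holsteins without replacement and flip the subtraction.

This pattern is known for sparse linear Gaussian networks and biomedical data with inserted differences. Applying it to actual breeds is an extrapolation, so try both schemes on simulated herds of your sizes with known edges. Barring a reversal there, build the Holstein list from full-size bootstraps.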